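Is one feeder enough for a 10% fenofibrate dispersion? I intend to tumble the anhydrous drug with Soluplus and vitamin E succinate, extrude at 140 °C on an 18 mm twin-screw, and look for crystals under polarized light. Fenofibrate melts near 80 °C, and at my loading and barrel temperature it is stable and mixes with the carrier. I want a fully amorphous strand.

Yes, go with one feeder. Feed order matters when you rely on a hydrate to become amorphous far below the drug's melting point. Carbamazepine dihydrate does that near 60 °C when kneaded into premelted polymer, and hands-on experience is that it loses this edge in a preblend.

Your drug will be about 60 degrees above its melting point, where it is stable and miscible. Melting removes crystals regardless of their size or order, so a second feeder has nothing to contribute. Tumble the powders, extrude at 140 °C, and do your microscopy as planned.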